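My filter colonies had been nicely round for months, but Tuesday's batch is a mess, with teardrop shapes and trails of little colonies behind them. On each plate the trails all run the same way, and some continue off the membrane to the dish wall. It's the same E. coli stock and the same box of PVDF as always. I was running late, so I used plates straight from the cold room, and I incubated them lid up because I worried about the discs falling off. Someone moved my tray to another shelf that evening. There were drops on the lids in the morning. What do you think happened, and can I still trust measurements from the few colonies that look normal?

Condensation almost certainly ran across your plates and carried cells with it. Cold plates collect moisture, and incubating them lid up lets drops fall onto the surface. Moving the tray probably tipped that water one way, dragging young colonies into teardrops and seeding the trails. Their continuing to the dish wall points to flowing liquid.

I would leave the whole batch out of your measurements. Even the round colonies grew under wetter conditions, which can alter diameter and height, and some may have lost cells or been seeded later. They are fine for a rough check of growth or fluorescence, but aren't comparable with your earlier data.

For the repeat:

- Let the plates reach room temperature, then dry them open in a flow hood for 15 to 30 minutes, until no surface water remains.
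- Let the inoculum soak in fully before moving them.
- Incubate them inverted. Wetted discs cling to agar by surface tension, so they won't fall off.
- Use a level shelf and label the tray so that it stays put.

There is no reason to replace the stock or membranes. For rushed days, leave a few plates closed and inverted on the bench the night before.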